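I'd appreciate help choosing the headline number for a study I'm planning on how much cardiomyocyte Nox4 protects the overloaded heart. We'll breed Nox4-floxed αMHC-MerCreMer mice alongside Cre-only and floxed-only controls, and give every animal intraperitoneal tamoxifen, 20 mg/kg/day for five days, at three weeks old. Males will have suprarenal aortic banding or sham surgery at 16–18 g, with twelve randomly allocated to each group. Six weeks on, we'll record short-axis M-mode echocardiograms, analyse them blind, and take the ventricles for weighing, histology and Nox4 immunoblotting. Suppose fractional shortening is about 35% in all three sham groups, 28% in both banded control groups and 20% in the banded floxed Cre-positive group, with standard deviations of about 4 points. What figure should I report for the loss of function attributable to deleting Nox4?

Let's put the drops on the board. Banding takes both control genotypes from 35% to 28%, a loss of 7 points, and the knockouts from 35% to 20%, a loss of 15. Before we assign the gap to Nox4, we should ask what else could produce it.

Tamoxifen can depress cardiac function, particularly when it activates MerCreMer. But every animal gets the same modest dose, the effect is usually transient, and we image roughly two months later. To explain our result, it would have to cost about 8 points selectively in banded knockouts. The matching shams, all at a healthy 35%, argue against lasting baseline damage.

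Could Cre activation leave a hidden injury that only shows under load? Our banded Cre-only mice test exactly that, and they match the floxed-only mice at 28%. Any such contribution looks small, so we have nothing to subtract.

For precision, we can pool the two control genotypes, provided we specify that beforehand and also show them separately. With standard deviations of 4, twelve knockouts and twenty-four controls per surgical condition, the standard error of the difference between the drops is about 2 points.

So, with deletion confirmed on the blots, we report that losing cardiomyocyte Nox4 worsens the banding-induced fall in fractional shortening by 8 percentage points, with a 95% confidence interval of roughly 4 to 12. That is the genotype-by-surgery interaction, 15 minus 7. The full 15 would wrongly include what banding does to a normal heart.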